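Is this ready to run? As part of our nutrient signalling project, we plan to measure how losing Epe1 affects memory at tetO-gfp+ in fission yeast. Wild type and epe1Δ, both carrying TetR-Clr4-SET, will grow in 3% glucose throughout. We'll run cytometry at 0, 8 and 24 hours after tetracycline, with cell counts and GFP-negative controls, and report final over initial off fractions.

Any comparison of persistence depends on the groups starting alike, and nutrient work can break that condition. Lowering Epe1 through git3Δ or low glucose weakens this reporter's silencing before release, for reasons nobody knows, despite increasing boundary spreading. A ratio then compares unlike chromatin.

Your cells, however, have intact glucose signalling and plenty of glucose, and you remove Epe1 by deleting its gene. Both wild type and epe1Δ are properly silenced under those conditions, so the standard assay suits them.

Run it as written. Fix the off gate on your GFP-negative cells, keep it for every time point, and plot retention against hours and doublings. Expect GFP to rise in wild type over the day, while epe1Δ stays mostly off.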